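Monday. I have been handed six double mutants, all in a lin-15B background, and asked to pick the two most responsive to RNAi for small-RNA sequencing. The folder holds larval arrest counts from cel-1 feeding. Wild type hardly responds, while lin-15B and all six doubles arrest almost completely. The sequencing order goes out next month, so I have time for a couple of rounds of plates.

I can't rank saturated counts, but halving the dose could flatten everything too. With wild type escaping, lin-15B may sit just above the arrest threshold, where losing a third of the dose can nearly abolish the phenotype. I'll mix in density-matched vector culture, keeping 100%, 85%, 75%, 67% and 50% cel-1 by volume. That steepness is thinly documented, so I'll check it on lin-15B first. Then I'll compare the doubles and their parents together on the strongest mixture giving 5–20% lin-15B arrest. A baseline that low suits me, since only increases count.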